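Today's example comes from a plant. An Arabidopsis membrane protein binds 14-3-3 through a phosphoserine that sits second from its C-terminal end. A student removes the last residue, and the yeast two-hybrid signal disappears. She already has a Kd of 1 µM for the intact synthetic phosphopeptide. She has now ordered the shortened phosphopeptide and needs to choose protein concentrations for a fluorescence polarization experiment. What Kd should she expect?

She should expect roughly 3 to 25 µM, which is the parent's Kd multiplied by 3 to 25. You may have guessed no binding, but yeast must add the phosphate, and that last residue can serve the kinase as well as 14-3-3. Two moderate defects multiply into an apparent knockout. Synthesis bypasses the kinase, so her peptide could even bind more tightly than a working native motif. The multiplier rests on little evidence, so she should check it by titrating to 100 µM. She should then measure phosphorylation separately on a phosphate-affinity gel.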